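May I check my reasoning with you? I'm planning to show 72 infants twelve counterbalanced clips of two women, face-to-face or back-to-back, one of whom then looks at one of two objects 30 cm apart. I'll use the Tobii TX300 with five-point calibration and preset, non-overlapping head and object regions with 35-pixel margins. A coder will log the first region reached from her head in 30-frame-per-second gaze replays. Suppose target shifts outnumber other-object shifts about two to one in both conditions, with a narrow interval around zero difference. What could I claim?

The first consideration is whether hand coding could create the pattern. A coder can see both the women's orientation and the cued object, so any bias need not cancel between conditions. However, the task is to record which preset, non-overlapping region a gaze marker reaches first. Turning an even split into two to one would require moving about one in six object shifts to the opposite object, always in the favourable direction. With well-separated objects, that is implausible. Frames about 33 milliseconds apart are also short compared with fixations lasting a few hundred milliseconds, so ambiguity should be limited to occasional boundary cases.

Calibration error is another candidate. A 35-pixel margin is roughly one degree at a usual viewing distance, comparable to infant tracking error, so some looks will fall outside a region. Confusing the two objects would take a much larger error. Each infant's calibration also serves both conditions, and counterbalancing the target means that a sideways offset or a favourite object helps and hinders about equally.

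The conditions also differ in the head's starting direction, which could send different numbers of first looks to the partner. That would not necessarily cancel in a measure based on all trials. The stated comparison, however, is between target and other-object shifts, so it remains valid for looks that reach an object. Partner looks and trials without a shift should be reported alongside it.

The result would support the claim that these infants followed the woman's gaze, choosing her target on about two-thirds of object-directed first shifts against a chance level of one half, and did so to a similar degree whether the women began face-to-face or back-to-back. The narrow interval excludes condition effects beyond its limits on this measure. Prior face-to-face orientation was therefore unnecessary for gaze following in these clips, although infants may still have noticed the difference.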